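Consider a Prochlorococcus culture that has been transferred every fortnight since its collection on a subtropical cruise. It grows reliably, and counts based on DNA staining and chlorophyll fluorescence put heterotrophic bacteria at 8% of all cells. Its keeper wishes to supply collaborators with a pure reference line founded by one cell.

The difficulty is that heterotrophs both contaminate and sustain such cultures. Diluting them away leaves few surviving clones, while pour-plate colonies often stay contaminated, probably because bacteria swim through the gel. Filter plating supplies living helpers behind a barrier that only their chemicals cross.

Boil 0.3% low-melting-point agarose in sterile seawater. Supplement it at 45°C with Pro99 nutrients, 1 mM fresh sodium sulfite and 6 mM sodium bicarbonate, and at 35°C with 100,000 exponentially growing Henriciella per mL. Once the plates set, apply a 0.2 µm polyethersulfone membrane and immediately spot 10 µL portions containing 125, 250 or 500 cyanobacteria per mL. Complete drying, which takes 30–60 minutes under laminar flow, is essential because it strands contaminants where they land.

Sealed plates need four to six weeks under the usual growth conditions. Colony counts near the input, 1.25 per spot at the greatest dilution, support descent from single cells. Pick many of these colonies, retaining those that pass marine broth and SYBR tests. Usually over half are clean, although some strains yield none.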